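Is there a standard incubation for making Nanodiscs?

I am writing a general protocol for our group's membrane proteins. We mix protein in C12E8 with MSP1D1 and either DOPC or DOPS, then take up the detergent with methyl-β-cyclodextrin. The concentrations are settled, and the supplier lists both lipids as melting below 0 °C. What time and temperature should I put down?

The usual choice is a long, cool incubation above the lipid's melting point, but fluidity alone does not ensure good assembly with cyclodextrin. These lipids give fewer, more heterogeneous discs when cool, probably because lipid exchange lags behind detergent removal.

Specify 5 minutes of prewarming at 30 °C, a single addition of cyclodextrin equimolar to detergent, and 10–15 minutes at 30 °C. Chill only afterwards. The cold penalty is established for empty discs, so have users check peak sharpness and retained activity on an aliquot of each new protein.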